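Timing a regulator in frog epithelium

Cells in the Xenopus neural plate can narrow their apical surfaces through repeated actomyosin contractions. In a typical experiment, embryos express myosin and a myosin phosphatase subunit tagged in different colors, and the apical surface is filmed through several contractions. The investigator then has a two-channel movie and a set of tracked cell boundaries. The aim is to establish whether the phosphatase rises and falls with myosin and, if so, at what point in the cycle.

Measure the phosphatase in a small region where myosin accumulates, and compare it with the mean for the entire cell. The cell mean reports protein entering or leaving the imaged plane, but it is blind to movement within that plane. In fly follicle cells, phosphatase concentrates at each basal myosin pulse while its overall basal level stays almost constant. Frog tissue may differ, so both measurements are needed.

Simply excluding the junctions is insufficient. If a patch covering fraction p of the surface draws protein evenly from the rest, an enclosing mask covering fraction f retains p(1 − f)/[f(1 − p)] of the local amplitude. For p = 0.2 and f = 0.8, that is about 6%.

1. Register every cell on its centroid, and average the myosin frames.
2. Draw a small square on the strongest medial myosin patch, within the half-maximum contour and away from cell borders. Ignore the phosphatase channel while doing so.
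3. Lock the square to the cell, since choosing bright pixels afresh in each frame can manufacture correlations. If pulses travel, the region must follow them.
4. Record both channels in the square and the full apical outline. Correct for bleaching, and scale each trace to its mean.
5. Obtain the period from the local trace's first autocorrelation peak at nonzero lag. Obtain the delay from the maximum of corr[myosin(t), phosphatase(t + τ)], where positive τ means phosphatase trails. Phase equals 360° × delay/period.
6. Repeat for the full outline. Oscillation confined to the square suggests redistribution, while oscillation at both scales suggests net recruitment.

These placement rules are starting points. Test several sizes in a few cells, choose the smallest with a stable delay, and apply one rule throughout. With redistribution, larger squares should give weaker oscillations, and the surroundings should darken as the patch brightens. Check contraction and focus effects with an inert fluorophore, and compare the tagged subunit with antibody staining at different pulse stages.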